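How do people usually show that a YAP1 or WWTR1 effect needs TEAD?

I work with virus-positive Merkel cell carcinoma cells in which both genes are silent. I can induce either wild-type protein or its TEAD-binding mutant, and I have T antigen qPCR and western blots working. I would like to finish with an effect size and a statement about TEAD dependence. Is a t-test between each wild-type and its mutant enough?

No, because that comparison merges two effects that can point in opposite directions. Expect the wild-type proteins to cut T antigen RNA by about half, while YAP1 S94A and WWTR1 F52A can push it up. The gap between them then overstates repression.

Put GFP into the same inducible vector, and culture every line with and without inducer. Take RNA around day 3, before viability drops, and protein around day 6. With L = log2(induced/uninduced), calculate:

W = L(wild-type) − L(GFP)

M = L(mutant) − L(GFP)

Report both with two-sided tests. W is the effect size you want, whereas your comparison estimates W − M.

If W is negative and M is zero or positive, you have support for TEAD-dependent repression, though it may be indirect. A positive M also shows that the mutant has its own activity. Matching shifts point toward a TEAD-independent effect or overexpression stress.

Confirm that only wild-type induces CCN1, but don't take unchanged CCN1 as proof of an inert mutant. The rise is unexplained and documented in few lines, so see whether your own RNA and blots agree.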